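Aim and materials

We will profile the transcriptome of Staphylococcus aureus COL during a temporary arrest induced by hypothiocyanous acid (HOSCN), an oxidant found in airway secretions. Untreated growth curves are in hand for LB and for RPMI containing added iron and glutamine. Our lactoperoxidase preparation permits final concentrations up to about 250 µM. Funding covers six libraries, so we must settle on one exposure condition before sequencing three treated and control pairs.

Standard reasoning would select RPMI to spare the oxidant from broth thiols, but this would probably put arrest beyond our reach. COL barely slows at 250 µM in supplemented RPMI, while 135–250 µM in LB should halt it reversibly for one to two hours. We will therefore work in LB.

Fresh, enzyme-free HOSCN will be assayed with 2-nitro-5-thiobenzoate in a 1 cm cuvette, taking molarity as ΔA412 × dilution factor / (2 × 14,150). Three independent cultures will be divided at OD540 0.5, given 0, 95, 135, 175 or 250 µM in equal volumes, and monitored for four hours. Because the medium effect is unexplained and thinly documented, RPMI cultures will also receive buffer or the top dose from that batch.

We will select a concentration whose delay clearly exceeds the 30-minute harvest and ends in recovery, provisionally 175 µM. Sequencing will require viable counts no lower than before treatment and strong *merA* induction, expected to be around 30-fold by Northern blot. Conclusions will apply to this strain, density and medium.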